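Dear student,

A citrus breeder would naturally assume that a stem containing greening bacterium DNA is susceptible. Yet shoots grafted onto infected roots can test positive while their wood passes on no infection, probably because the roots continually supply bacteria and the test also detects dead ones. A trace imported from next door can be mistaken for the functioning thing.

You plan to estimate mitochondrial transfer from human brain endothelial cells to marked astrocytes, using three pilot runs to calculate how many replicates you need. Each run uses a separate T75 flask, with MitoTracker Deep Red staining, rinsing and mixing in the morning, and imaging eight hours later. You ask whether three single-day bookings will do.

Like the breeder, you would be measuring a trace beside a continuing source, which invites overcounting. Your donors are the roots, your astrocytes the shoot, and your dye the DNA. The mechanism differs, and yours is established: rinsed donors go on releasing dye, which stains recipients' mitochondria. Your pilot could show high, consistent "transfer", and persuade you that very few replicates suffice.

Fortunately, your source can be drained beforehand. Allow two days per run, because donors need about a day without dye before co-culture. On the first, stain at 100 nM for 20 minutes, rinse with PBS, wash five times, and leave them attached in fresh medium. Harvest 24 hours later every time, washing the pellet twice. Include an eight-hour control with donors in a 0.4 µm insert, and calculate replicate numbers only once its background is near zero.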